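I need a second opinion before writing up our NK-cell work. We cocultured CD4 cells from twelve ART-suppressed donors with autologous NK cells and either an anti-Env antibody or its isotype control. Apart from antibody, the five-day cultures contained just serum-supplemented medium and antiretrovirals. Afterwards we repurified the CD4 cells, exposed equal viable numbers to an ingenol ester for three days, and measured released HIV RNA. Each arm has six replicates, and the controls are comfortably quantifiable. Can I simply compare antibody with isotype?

Use the isotype arm as each donor's baseline and compute 100 × (1 − antibody/isotype) from the median RNA values. Compare replicates within donors by a rank-sum test, then assess the twelve log ratios with a signed-rank test. Show the individual estimates alongside the overall one.

The order of your treatments makes this sufficient. When a PKC agonist is present during the killing phase, it can by itself reduce the RNA released on later stimulation and hide an antibody's contribution. Such experiments need vehicle and agonist-only cultures from every donor. Your cells first met ingenol after the killing phase, so there was no earlier exposure to dampen the readout. You need neither those arms nor any grouping by agonist response.

Read the outcome in the ordinary way. A decrease means the antibody lowered inducible RNA under these conditions, although proving cell death takes separate evidence. No decrease means it gave no detectable benefit against unstimulated cells, many of which may display little or no Env.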